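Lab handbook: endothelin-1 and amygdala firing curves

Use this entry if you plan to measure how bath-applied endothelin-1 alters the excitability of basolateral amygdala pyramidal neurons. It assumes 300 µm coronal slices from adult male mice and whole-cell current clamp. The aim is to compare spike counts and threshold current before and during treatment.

A quick run at nanomolar strength would report complete inhibition without showing that the recording was still sound. These cells lose all evoked spikes at just 1 nM, for reasons still unproven. Such doses also appear to constrict large vessels and compromise stability.

1. Collect a baseline with 500 ms steps from 0 to 500 pA in 100 pA increments, so each cell has its own reference.
2. Apply 200 pM and repeat. This is the key choice, because firing falls and threshold current rises while spikes remain countable.
3. Log series resistance, input resistance, resting potential and a neighboring vessel's width throughout. Even this dose might affect vessels.
4. Before using more, take a few fresh slices through 200 pM and then 1 nM with the same monitoring. Vehicle is no substitute, since it constricts nothing.
5. If spikes vanish, inject more current and try washout. Failed washout alone doesn't prove damage, because the peptide binds tightly.
6. Extend the range only if the tissue is motionless, the cell is healthy and spikes return. Otherwise, report the 200 pM result.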